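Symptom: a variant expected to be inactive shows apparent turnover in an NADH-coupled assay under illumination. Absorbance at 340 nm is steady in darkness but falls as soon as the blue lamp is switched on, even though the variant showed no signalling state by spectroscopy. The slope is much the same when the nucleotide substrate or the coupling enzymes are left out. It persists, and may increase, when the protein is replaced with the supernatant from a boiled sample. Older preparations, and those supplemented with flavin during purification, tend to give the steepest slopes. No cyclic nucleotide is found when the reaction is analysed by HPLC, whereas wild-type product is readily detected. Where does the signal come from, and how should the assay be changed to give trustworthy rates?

The signal almost certainly comes from free flavin photo-oxidising NADH. Blue light excites the flavin, which oxidises NADH and is regenerated by oxygen, so a trace acts catalytically. Boiling releases bound flavin, and ageing or supplementation increases the free pool. Given the HPLC result, the variant has no detectable cyclase activity.

For trustworthy rates, I'd take NADH out of the illuminated reaction:

- Remove free flavin by desalting or gel filtration just before use. This reduces the background, although more may leak out afterwards.
- Illuminate enzyme and substrate alone, quench five or six aliquots with heat or acid, and quantify cyclic nucleotide by HPLC. Stay below about 10% conversion.
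- For higher throughput, measure pyrophosphate in stopped aliquots using pyrophosphatase and malachite green, with a substrate blank.

If you need a continuous trace, use freshly desalted protein and the lowest light intensity that saturates wild type, filtering out any UV. Subtract an illuminated no-substrate blank for each preparation, and trust the result only if that blank is small relative to the rate. Check that doubling the coupling enzymes changes nothing, and validate against HPLC.

For a quick confirmation, illuminate NADH in buffer with about 1 µM flavin, which should reproduce the falling trace. Catalase can protect your enzymes from the peroxide formed, but it won't stop the NADH loss.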